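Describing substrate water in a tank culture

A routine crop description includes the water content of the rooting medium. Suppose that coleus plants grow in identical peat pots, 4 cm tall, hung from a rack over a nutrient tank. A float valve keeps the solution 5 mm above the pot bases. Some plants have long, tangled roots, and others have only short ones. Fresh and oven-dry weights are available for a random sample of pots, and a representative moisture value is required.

Root arrangement matters when an air gap separates peat from solution. A strand of three or more clinging roots can then wick liquid across a centimetre or two, leaving some pots very wet while unconnected ones dry. Here every base is submerged, so all the pots draw water directly, whatever their roots do.

The ordinary summary is therefore appropriate. Compute each pot's percent water as 100 times the grams lost on drying, divided by its volume in cubic centimetres. Present the average with its variability, and state the immersion depth.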